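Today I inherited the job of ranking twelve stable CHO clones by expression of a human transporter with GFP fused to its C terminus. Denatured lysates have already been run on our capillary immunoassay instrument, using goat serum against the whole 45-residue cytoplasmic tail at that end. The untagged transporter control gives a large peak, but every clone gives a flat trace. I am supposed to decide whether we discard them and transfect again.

The GFP is attached to the very tail used to raise the serum, and my only positive control is untagged. Nothing here shows that the assay can see the fusion.

I am tempted to trust a polyclonal when all 45 residues are still present. But a few epitopes can dominate such a serum, and if they need the free carboxyl group, fusion could remove the entire signal. Denaturing would not bring it back, in a capillary or on a membrane. I have no good evidence on how common this is, so I need to test our serum.

I will keep the clones and run them beside untransfected cells and the untagged control. Replicate capillaries will get the goat serum, an antibody against a distant transporter region, or anti-GFP. I am looking for a specific peak near the control's apparent mass plus 27 kDa.

If only the other antibodies find it, the serum is blind to the fusion, and I will rank clones by their loading-normalised peak areas with a working antibody, within its linear range. If none finds it, expression remains unconfirmed.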